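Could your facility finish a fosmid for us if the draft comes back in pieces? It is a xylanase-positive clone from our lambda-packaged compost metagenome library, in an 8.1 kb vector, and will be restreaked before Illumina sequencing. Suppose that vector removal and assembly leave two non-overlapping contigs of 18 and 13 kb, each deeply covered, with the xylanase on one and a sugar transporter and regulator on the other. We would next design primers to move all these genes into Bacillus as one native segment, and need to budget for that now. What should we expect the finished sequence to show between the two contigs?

The usual expectation is one continuous insert with a short gap, caused by a repeat or a poorly sequenced patch. Does the size allow that? Lambda packages roughly 38 to 52 kb. Your contigs plus one vector make 39.1 kb. That is possible, but near the lower limit.

Why would such a small, deeply covered molecule break at all? Removing one vector from a circle should leave one piece. Extreme base composition could split it. So could a repeat, but it would generally need to occur twice within this clone. Could there be two separate clones? Restreaking makes that unlikely, and each would be too small to package alone.

What if the contigs were never neighbours? I can picture a ligation product running vector, fragment, vector, fragment. Its cos sites would be too close together for either half to make a viable particle. The whole could still be packaged. How large would it be? Two vectors plus 31 kb make 47.2 kb, almost exactly the size of lambda. Removing vector sequence would then erase both bridges and leave two clean, deeply covered contigs.

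Does anything count against this? Strict size selection would make such short fragments uncommon, and duplicated vectors can recombine. The related gene functions also hint at one locus. But sugar transporters and regulators are common in compost bacteria. I find that weak evidence beside an explanation for both the size and the break.

So I expect a second copy of the 8.1 kb vector between the contigs, joining fragments that may come from different organisms. I consider that more likely than a native gap, though far from certain. The clone should be finishable with long reads. First, check the unfiltered reads for vector at all four contig ends and at about twice the insert depth. Hold the primer order until then, and budget for cloning the xylanase region separately.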